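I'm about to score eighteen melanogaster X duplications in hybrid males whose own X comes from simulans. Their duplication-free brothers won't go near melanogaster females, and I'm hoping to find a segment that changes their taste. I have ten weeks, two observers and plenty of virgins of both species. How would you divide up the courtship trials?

I'd spend almost none on melanogaster females. Even an influential segment is unlikely to cancel every cue that repels these males. Split each line evenly between simulans females and F1 hybrid females, whose weaker deterrents let a partial change show.

Start breeding now by confining melanogaster virgins a few hours old with twice as many week-old simulans males. Proceed if the duplication-free brothers court the daughters sometimes, though clearly less than simulans females, and hybrids with a complete melanogaster X rank them the other way.

Aim for around 80 males per female type per line, scoring anyone who courts in three or more of 30 minutes. Your statistic is each line's F1 courtship fraction minus its simulans fraction. Pursue positive values that survive Fisher's exact test with Holm correction. Expect carriers to court only about half as readily as their brothers, or less, so use the remaining duplication lines as your benchmark.

This design has a short track record, so save time to test hits on simulans females treated with 7,11-heptacosadiene versus solvent. Blank regions could still contain recessive alleles.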